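A materials chemist naturally assumes that if bare nanotubes survive heating in oxygen, any weight lost by coated tubes is coating. With polyamine coatings, however, the tubes probably burn early as well, and their carbon is booked as polymer.

A bioinformatician may similarly assume that sequence reads not matching a mammalian host belong to its bacteria. Host repeats also escape matching, and swell the apparent bacterial share. Both totals contain an unacknowledged second source.

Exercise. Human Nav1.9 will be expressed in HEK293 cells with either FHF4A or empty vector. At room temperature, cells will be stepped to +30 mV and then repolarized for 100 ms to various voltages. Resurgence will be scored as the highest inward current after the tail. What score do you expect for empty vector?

Solution. The score does not discriminate among sources, so it can remain substantial when its target is missing. Corresponding to the burnt carbon and host repeats is a sustained current, probably window current, which Nav1.9 develops over tens of milliseconds without FHF. Expect a score above zero at voltages where this flows, falsely suggesting resurgence in the controls.

True FHF-mediated resurgence peaks about 2 ms into repolarization. Overlay the two groups' normalized traces to find it, then score only from about 4 ms to the onset of the slow current, as a percentage of the transient peak near −30 mV. Tabulate end-of-step current separately, since subtracting it would understate resurgence.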